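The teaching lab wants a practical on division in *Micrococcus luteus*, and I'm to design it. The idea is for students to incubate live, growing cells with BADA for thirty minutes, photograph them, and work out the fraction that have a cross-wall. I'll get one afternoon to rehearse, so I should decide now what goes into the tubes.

BADA pulses this long can miss septa in live, exponential *Deinococcus radiodurans*. I can't assume *Micrococcus* does likewise, but if so, students would underestimate the fraction.

I'll try adding 15 µM Nile Red midway to show the membranes. At rehearsal, half the culture gets both dyes and half gets only Nile Red, letting me find settings where that dye produces no green septa. Without handpicking double-stained cells, I'll score partial and finished septa in green, then compare with red. If green misses any, the class gets both dyes.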